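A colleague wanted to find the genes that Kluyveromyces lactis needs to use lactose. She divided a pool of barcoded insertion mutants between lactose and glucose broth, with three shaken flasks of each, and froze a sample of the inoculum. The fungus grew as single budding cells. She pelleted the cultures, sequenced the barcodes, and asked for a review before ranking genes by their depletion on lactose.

Barcode counts arise from each mutant's share of the harvested nuclei. In filamentous fungi, liquid-grown mycelium can give replicate correlations near 0.1, possibly because hyphae never separate and remix, so lucky germlings dominate. Those organisms are better grown on agar and harvested as new conidia, with a matched control medium for sporulation defects.

Her fungus grew as single budding cells, which separate and remix continually. The flasks were therefore appropriate. She should calculate log2(final relative abundance / inoculum relative abundance), average within genes, check replicate agreement, and compare lactose with glucose as planned.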